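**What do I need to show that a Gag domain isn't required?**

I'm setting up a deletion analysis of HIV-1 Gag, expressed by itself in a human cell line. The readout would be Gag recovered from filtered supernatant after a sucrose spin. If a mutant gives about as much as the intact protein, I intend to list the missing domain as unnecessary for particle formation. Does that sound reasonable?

**Best answer**

Look at the cells by electron microscopy before you list it, even if recovery matches the intact protein. Your spin measures sedimentable Gag whatever its shape. Delete the capsid N-terminal domain and express Gag alone in HEK293T cells, and you get a stainable band from cells that have large, dense membrane patches and no recognizable particles. That is established for one deletion in one line. Several other mutants have bands that agree with their images, so check yours individually.

Run intact Gag and empty vector with the mutant. After 48 hours, pellet the medium and fix the cells that produced it in 2.5% glutaraldehyde. Inspect 60–80 nm sections at 50,000×. Redo the experiment if intact Gag lacks its usual spheres, which are around 100 nm wide.

Patches alone mean abnormal assembly with release of pelletable protein. Don't upgrade that to "releases no particles" without also imaging the mutant and intact pellets, resuspended free of detergent. List a domain as unnecessary when the mutant's band is accompanied by spherical buds and free particles.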